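A hasty reader would count every tag in an RNA 5′-end library as a real transcript end. Some are byproducts containing the reverse-transcription primer, possibly formed when the enzyme copies that primer to its end and switches templates.

Similarly, a faint PCR product of spliced size seems to show splicing of the plant messenger bZIP60. Yet wholly unspliced template gives it too, probably because of a double hairpin. In both assays, preparation generates something that is then credited to the sample.

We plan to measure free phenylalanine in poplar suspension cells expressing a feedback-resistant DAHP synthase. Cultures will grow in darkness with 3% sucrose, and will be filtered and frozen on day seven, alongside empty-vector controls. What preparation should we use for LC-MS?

Look for material that the method could turn into a counterfeit signal, since that makes the result read high.

| Part | Tag library | Splicing assay | Poplar cells |
|---|---|---|---|
| Susceptible material | Primer | Unspliced template | Arogenate |
| Treatment | Reverse transcription | PCR | Unbuffered extraction |
| False signal | Extra tags | Spliced-size peak | Extra phenylalanine |

Arogenate-rich Arabidopsis can read up to sixfold too high. Poplar may accumulate arogenate too, which would overstate the benefit of the transgene. Subtracting a control background would fail, because the controls may contain far less precursor.

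Instead, preserve the arogenate. Partition the methanol:chloroform extract with cold 1% 2-amino-2-methyl-1-propanol at pH 10, freeze-dry the upper phase, and dissolve it in 80% methanol with 1 mM NaOH. Use zwitterionic HILIC and a phenylalanine standard, because arogenate also gives phenylalanine ions in the instrument. Process a pilot aliquot with water and no NaOH as well. If the suspicion is right, it should show more phenylalanine and less arogenate.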